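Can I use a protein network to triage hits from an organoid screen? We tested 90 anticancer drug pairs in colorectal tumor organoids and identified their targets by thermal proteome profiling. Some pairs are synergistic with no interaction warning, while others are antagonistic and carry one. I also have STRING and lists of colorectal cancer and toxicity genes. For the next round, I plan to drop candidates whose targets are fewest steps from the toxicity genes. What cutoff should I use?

**Best answer:** Replace the distance cutoff with network propagation followed by enrichment. By shortest-path separation, synergistic pairs without warnings tend to sit nearer both cancer and toxicity genes than antagonistic, flagged pairs do, so your filter could discard the best candidates. They may simply have more targets, or more central ones, though that is untested.

Keep STRING edges above 400 and seed a random walk with each pair's pooled targets. Iterate p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency matrix and p₀ uniform over the seeds. Sort the non-seed probabilities and retain genes above the elbow, the point farthest from the line joining the curve's ends. Then run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes.

Compare your groups' normalized enrichment scores with rank-sum tests in both directions. Expect stronger disease enrichment in synergistic pairs, and stronger general toxicity and liver injury enrichment in flagged ones. Cardiotoxicity and neurotoxicity can still run backward, so do not filter on those unchecked. Your labels also mix synergy with safety, so a good score cannot establish that a pair is safe.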